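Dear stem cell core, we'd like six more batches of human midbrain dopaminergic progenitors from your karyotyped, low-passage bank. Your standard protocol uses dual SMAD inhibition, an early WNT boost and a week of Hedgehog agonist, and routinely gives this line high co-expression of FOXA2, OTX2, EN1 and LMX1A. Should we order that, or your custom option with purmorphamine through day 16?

Genetic drift is what most people ask about, but the checked, low-passage bank covers it. Stopping a signal early raises another question, because initial signs of success can conceal an unfinished product. A drug powder, for instance, can show excellent solubility and still release its drug slowly.

In midbrain cultures, withdrawing purmorphamine because FOXA2 is widespread can leave EN1 low, with FOXA2, LMX1A and OTX2 counts giving no warning. That mistake requires an EN1 shortfall, however, and this line already has high EN1 co-expression on this very schedule. Protocols with an early WNT boost can achieve that with shorter Hedgehog exposure, leaving little for an extension to add. Order the standard protocol, and we'll withdraw the agonist after a week as usual.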